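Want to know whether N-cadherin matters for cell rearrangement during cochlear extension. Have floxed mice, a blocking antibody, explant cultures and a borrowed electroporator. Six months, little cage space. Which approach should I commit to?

I'd commit to explants from the floxed mice, deleting N-cadherin by electroporating Cre. Homozygous floxed pairs need few cages and make every embryo usable, whereas breeding in a Cre driver could consume most of your six months.

- Spend the first six weeks establishing delivery. Electroporate E13 to E13.5 cochleae with Cre-GFP at 1 to 2 µg/µl, using GFP alone in the opposite ear. Stain for N-cadherin at 48 and 72 hours, since the main risk is protein persisting until rearrangement is largely over.
- Pilot the antibody alongside, at roughly 10 to 100 µg/ml, azide-free, against matched IgG. It acts quickly and tests overall extension, which patchy deletion may leave unchanged.
- Use months three to five for data, culturing for four to six days. Compare cell shape, contacts and row alignment across at least three litters, adding live imaging with a membrane marker to see actual neighbor exchanges. Include Cre in wild-type tissue to check toxicity.
- Score exchanges separately by whether the deleted cells are losing contact, gaining contact or surrounding the group, against nearby undeleted groups. Junctions compete, so patchy loss may upset an adhesion balance that uniform blockade preserves.

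Electroporation tends to favor the greater epithelial ridge, so count only hits in or bordering the sensory domain when judging the pilot. If those are scarce, try adenoviral Cre. If protein loss is too slow, make the antibody your main approach, after confirming that it penetrates. A normal result there would leave a role for differences between neighbors untested. A conditional knockout wins only if someone nearby already has a suitable driver on your floxed background, ideally a CreER so you can still make mosaics.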